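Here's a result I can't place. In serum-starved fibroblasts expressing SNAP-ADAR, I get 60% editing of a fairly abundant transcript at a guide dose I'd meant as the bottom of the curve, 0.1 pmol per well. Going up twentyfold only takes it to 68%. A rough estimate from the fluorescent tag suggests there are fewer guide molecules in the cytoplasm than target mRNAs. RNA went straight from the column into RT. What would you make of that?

It's probably real, with each guide-bound enzyme editing several transcripts. Short SNAP-ADAR guides, even chemically stabilized ones, seem to bind briefly and move on while the edit stays, though that is inferred. Starved cells barely divide, so guide persists and edits accumulate on a stable mRNA. The plateau may reflect limiting enzyme or untransfected cells.

Before claiming turnover, I'd check these in order:

1. The guide count may be low because of quenching or dye loss. Calibrate against guide spiked into lysate, and count the target by digital PCR.
2. Carried-over guide could distort RT-PCR, or editing could continue after lysis. Spike guide into untreated cells during denaturing lysis, which should show no editing. Also sequester leftover guide by heating the RNA with excess complementary DNA oligo, then DNase treat before RT, and see whether the 60% holds.

Then titrate down to 0.001 pmol and run a time course, including no-guide and benzylguanine-free controls. Edited copies outnumbering guides would support turnover.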